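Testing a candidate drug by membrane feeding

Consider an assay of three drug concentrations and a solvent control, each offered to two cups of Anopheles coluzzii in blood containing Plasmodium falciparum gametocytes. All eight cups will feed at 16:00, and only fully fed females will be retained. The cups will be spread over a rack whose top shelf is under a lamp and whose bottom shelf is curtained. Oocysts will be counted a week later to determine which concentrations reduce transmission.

The cups must first be given equal lighting. Mosquitoes kept dark around the meal tend to become infected more often and carry more oocysts. Simultaneous feeding and selection of engorged females are insufficient safeguards, because the difference appears even with comparable meals. Controls behind the curtain could therefore make an inactive drug under the lamp seem effective.

Darken every cup for three hours before feeding, cover it with foil during feeding, and hold it in an opaque container for about 18 hours. Then restore the 12:12 cycle. Use identical enclosures, check their temperature and humidity, and place one cup of every treatment on each shelf.

Across repeated feeds, model prevalence as binomial and counts as negative binomial, with feed and cup as random effects. Report 100 × (1 − treated/control) for both. Controls should reach 50% prevalence and five oocysts per midgut.

Evidence for the lighting effect rests on one colony and parasite strain. To check it locally, split a cohort between dark and lit cups in one incubator over several feeds.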